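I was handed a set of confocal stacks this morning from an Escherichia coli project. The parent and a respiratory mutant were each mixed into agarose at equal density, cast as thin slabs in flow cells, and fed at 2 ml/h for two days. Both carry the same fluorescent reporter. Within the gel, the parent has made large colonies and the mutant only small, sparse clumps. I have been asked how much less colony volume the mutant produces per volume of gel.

Small clumps under slow flow make me think of loose cells being counted as biofilm. That matters when strains must hold on to a surface, and there I would flush every channel faster before imaging. These cells, however, were cast inside agarose. The gel holds both strains in place, and my question concerns growth, so a flush would test nothing relevant.

I will analyse the existing stacks as usual. I will segment colonies at matched depths within the gel, divide their total volume by the gel volume imaged, and compare strains across independent slabs.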